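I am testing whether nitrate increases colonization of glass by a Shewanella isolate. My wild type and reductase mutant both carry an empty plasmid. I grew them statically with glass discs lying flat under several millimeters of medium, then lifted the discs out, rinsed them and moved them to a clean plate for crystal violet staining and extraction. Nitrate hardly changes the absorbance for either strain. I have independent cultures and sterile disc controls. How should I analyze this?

A rushed verdict that the plasmid has hidden a response would misread your setup. That masking happens when a vector builds up biofilm on the wall at the air–liquid boundary, and its dye is pooled with dye from the responsive bottom layer. Your discs grew submerged and were stained elsewhere, so any wall growth stayed behind.

Use the full extract from each disc. Subtract the sterile disc value, calculate each strain's nitrate-to-control ratio, and compare those ratios across independent cultures. Report confidence intervals to show how large an effect remains possible.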